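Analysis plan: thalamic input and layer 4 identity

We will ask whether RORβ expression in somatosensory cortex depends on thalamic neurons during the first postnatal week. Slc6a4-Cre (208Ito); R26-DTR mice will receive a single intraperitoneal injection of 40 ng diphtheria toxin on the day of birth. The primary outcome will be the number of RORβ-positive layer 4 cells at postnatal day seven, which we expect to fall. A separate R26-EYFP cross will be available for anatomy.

The extent of the lesion will be established before the primary outcome is interpreted. EYFP will be imaged at birth and on day seven, and any signal at either age will qualify a population for counting. Day-seven images are insufficient because this driver's faint neonatal labeling of layer 6 has disappeared by then, although the treatment reduces that layer's Tbr1-positive neurons by approximately half.

Each qualifying population will be reported as 100 × ablated count / control count. The reference group will be toxin-injected Cre-negative littermates. Cortical counts will come from anatomically matched 850 μm strips, with Tbr1 identifying layer 6. We expect no detectable loss in layers 2/3 or 5. Visual thalamus will be included because it is weakly labeled, although little or no shrinkage is anticipated.

Depletion outside the target will prompt receptor staining in newborn tissue. Direct killing is the probable explanation for layer 6, but death or marker suppression following the loss of thalamic connections remains possible. Timing will be assessed by staining dying cells in different animals on each day. We anticipate a variable, severalfold increase in layers 5–6 near days five and six, largely resolved by day seven. Because such a series can overlook depletion, survivor counts will take precedence.

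Two further cohorts will address the source of any RORβ change. One will have the receptor electroporated into the thalamus at embryonic day 11.5 and receive toxin at birth. Given variable transfection, only the direction of its effect will be compared with the genetic cross. The other will target layer 6 alone by cortical electroporation at the same age, which practical experience suggests is feasible. A null result there will be accepted only if layer 6 depletion is comparable to that in the cross.

We will attribute the change to thalamic loss if it recurs in the thalamic cohort and is absent after adequate layer 6 ablation. Otherwise, we will report it as the effect of a mixed lesion.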